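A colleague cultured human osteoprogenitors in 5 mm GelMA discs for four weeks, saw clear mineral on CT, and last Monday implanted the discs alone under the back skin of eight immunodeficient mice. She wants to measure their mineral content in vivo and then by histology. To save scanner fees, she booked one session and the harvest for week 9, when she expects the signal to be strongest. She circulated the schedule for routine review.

The booking should be brought forward now. These discs went in without BMP-2, so their mineral may dwindle instead of accumulating. It is likely to be detectable in weeks 1 to 3 and may be largely resorbed after about week 5, however clear it looked beforehand. She should scan weekly and harvest by week 3. Since the evidence for this timing is slight, following a couple of the mice weekly through week 5 would check it. If she needs mineral at week 9, her next batch should receive BMP-2 at implantation.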